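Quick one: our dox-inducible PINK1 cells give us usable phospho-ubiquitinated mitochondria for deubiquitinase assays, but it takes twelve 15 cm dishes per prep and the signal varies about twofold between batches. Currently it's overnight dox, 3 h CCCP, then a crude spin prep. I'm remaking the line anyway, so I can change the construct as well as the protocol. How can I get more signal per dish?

Add Parkin to the new line, especially if your cells have little of their own. It deposits more ubiquitin for PINK1 to phosphorylate, so it usually helps more than extra PINK1. Use untagged Parkin alongside inducible full-length PINK1, then pick and bank a strong clone. Try 10 µM CCCP for one, two and three hours, since mitophagy will eventually consume your substrate.

Protect the signal with phosphatase inhibitors and 10 mM N-ethylmaleimide during homogenisation, then wash and quench with DTT before your assays. Rehomogenise the first low-speed pellet, which often holds unbroken cells, and pool preps into single-use aliquots to reduce variation.

Outer-membrane-tethered PINK1 accumulates well but can give no detectable phospho-ubiquitin even with CCCP, probably because it bypasses activation at the TOM complex. This may vary between systems, so before building a line around it, compare its phospho-ubiquitin signal with full-length PINK1 by transient transfection.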